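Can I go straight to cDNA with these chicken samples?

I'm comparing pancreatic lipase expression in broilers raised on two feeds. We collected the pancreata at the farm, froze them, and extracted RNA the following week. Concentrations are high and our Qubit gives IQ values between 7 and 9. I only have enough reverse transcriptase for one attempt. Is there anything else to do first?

Yes, run electrophoresis first. Pancreas is RNase-rich, and IQ can flatter RNA that is too broken to amplify well. The evidence is thin and comes from neonatal pig islets, where you should assume degradation on culture days 0 and 1 (RNA integrity number, or RIN, roughly 2 to 3).

Get TapeStation readings and require similar RIN for both feeds, ideally 7 or higher. Recollect samples below 5. Use IQ alone only after confirming that it follows RIN and reference-gene Ct in chicken pancreas, including thoroughly degraded samples.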